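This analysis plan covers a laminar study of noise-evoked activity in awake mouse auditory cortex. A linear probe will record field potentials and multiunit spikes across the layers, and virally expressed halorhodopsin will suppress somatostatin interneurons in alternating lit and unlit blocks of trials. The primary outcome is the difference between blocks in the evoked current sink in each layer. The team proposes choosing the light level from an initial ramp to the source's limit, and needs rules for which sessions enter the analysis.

Inclusion will depend on agreement with a reference block of silence and noise recorded before any light. Agreement among later unlit blocks is insufficient, as all of them could follow a change caused by calibration.

Such a change is a concern because strongly silencing interneurons with halorhodopsin in this area can extinguish sound responses and produce bursting that outlasts the light. Support is limited to an unquantified observation in one laboratory, and findings elsewhere are mixed, so each session will be verified directly.

The full ramp will move to the end of terminal sessions. Initial calibration will use short pulses without sound, rising from dim and ending once spontaneous multiunit firing visibly increases. Because irradiance does not specify silencing strength, we will calculate 100 × (lit rate − unlit rate) ÷ unlit rate and accept 25–100%, without assuming that this ensures safety.

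Unlit firing, burstiness and evoked sinks will be compared with the reference after calibration and after the last experimental block. Data following a persistent shift will be excluded, and the next unexposed mouse will receive less light as a first remedy.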